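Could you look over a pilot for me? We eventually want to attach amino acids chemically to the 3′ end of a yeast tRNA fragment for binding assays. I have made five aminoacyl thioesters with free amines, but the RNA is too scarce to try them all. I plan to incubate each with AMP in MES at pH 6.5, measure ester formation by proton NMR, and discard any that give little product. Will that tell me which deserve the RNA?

Replace AMP with unprotected adenosine, or you may discard useful donors. A 5′-phosphate monoester strongly suppresses this reaction, probably because its extra charge raises the diol's pKa. Your fragment's last residue carries a phosphodiester, and those react much like nucleosides. Adenosine's free 5′-hydroxyl barely competes.

Incubate 20 mM adenosine with 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature for at least a day. Divide the summed ester H1′ integrals by the total H1′ integral. Results vary between labs, so include one AMP tube for comparison and confirm hits on your fragment.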